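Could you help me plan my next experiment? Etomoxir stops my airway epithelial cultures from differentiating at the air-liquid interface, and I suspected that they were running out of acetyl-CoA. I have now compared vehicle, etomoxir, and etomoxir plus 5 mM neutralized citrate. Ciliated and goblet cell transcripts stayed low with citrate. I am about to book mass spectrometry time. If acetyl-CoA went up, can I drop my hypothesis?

Hold the booking and test citrate alone. At 5 mM it can block differentiation, possibly by restraining fatty acid oxidation, so rescue could fail despite delivering acetyl-CoA. If it suppresses your markers, seek a harmless dose and repeat the rescue before measuring metabolites.

Separately, omit etomoxir and inhibit SLC25A1 or ATP citrate lyase from airlift to restrict cytosolic acetyl-CoA. Fewer ciliated cells in healthy cultures around day 10 would fit your hypothesis. Labs disagree on this outcome, so before trusting a negative, confirm depletion through histone acetylation and try knockdown or BMS-303141.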